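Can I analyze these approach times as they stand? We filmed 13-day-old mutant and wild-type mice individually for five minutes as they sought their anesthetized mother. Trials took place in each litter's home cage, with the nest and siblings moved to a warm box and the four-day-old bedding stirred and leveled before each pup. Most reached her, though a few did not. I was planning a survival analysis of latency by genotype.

Go ahead with the survival analysis, censoring nonarrivals at five minutes and accounting for litter. Latencies become misleading when pups this age are tested on entirely clean bedding, where most may freeze even with their mother there. That setup calls for about 30 cc of soiled home bedding per 100 cc of clean. Your pups walked on their own used bedding, so the whole floor already smelled familiar, and most made the trip. You have no reason to add bedding or repeat the trials.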